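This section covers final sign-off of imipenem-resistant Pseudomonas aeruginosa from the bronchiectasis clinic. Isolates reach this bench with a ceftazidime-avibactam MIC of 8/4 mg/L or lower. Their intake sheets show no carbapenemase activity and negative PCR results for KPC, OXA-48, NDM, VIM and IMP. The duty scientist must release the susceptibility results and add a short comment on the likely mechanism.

1. Match the intake sheet to the isolate. Susceptibility alone can conceal a metallo-β-lactamase when the medium is low in zinc, but these isolates have already tested negative for both the genes and the activity.
2. Confirm that routine controls passed, because the MIC depends on a valid run.
3. Release ceftazidime-avibactam as susceptible without extra testing, since nothing points to a concealed enzyme.
4. Comment that no carbapenemase was detected and that OprD porin loss is likely, as this is the usual cause of such imipenem resistance.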